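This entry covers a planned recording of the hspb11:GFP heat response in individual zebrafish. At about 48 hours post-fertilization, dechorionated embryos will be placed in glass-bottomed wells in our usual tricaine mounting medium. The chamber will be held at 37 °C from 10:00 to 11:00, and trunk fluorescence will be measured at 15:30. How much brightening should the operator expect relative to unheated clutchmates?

Expect no detectable brightening. Tricaine at the routine 643 μM prevents this response, even if it is removed as soon as heating ends. Use the following sequence instead.

1. Put the embryos in individual wells of anesthetic-free medium. This is the step that decides the outcome, and separate wells preserve each embryo's identity without immobilizing it.
2. Heat at 37 °C for one hour, letting them move. Mild heat probably drives the reporter through extra muscle activity, which would explain why anesthesia interferes.
3. Hold clutchmates in matching wells at rearing temperature. They show how much fluorescence is present without the stimulus.
4. Return the heated plate to the normal incubator for 4–5 hours, because GFP needs time to accumulate.
5. Add tricaine and mount both groups just before the 15:30 session. Stillness is needed only for the pictures.
6. Image with the same settings throughout, so that intensities are comparable.

With this sequence, expect the heated embryos to be clearly brighter. Book the microscope for the afternoon and do the morning heating in an incubator.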